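An electrophysiologist naturally assumes that a frog egg, injected with the RNA for an ion channel, will produce a current within a few days. The channel polycystin-2 produces none. Given a generous dose and a full week, however, it works, possibly because it reaches the egg's surface only gradually.

Cell biologists meet something similar when growing the barrier that separates blood from brain. Human stem-cell versions often tighten in two days, whereas mouse versions take about seven, and nobody knows why. In both fields, judging by the faster system's calendar condemns material that is perfectly capable.

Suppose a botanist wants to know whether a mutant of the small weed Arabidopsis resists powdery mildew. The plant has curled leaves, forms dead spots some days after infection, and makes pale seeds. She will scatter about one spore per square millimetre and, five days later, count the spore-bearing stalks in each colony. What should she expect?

Her spots, like the current and the tight barrier, are likely to arrive after the inspection. Mildew feeds on living cells, so dying tissue probably holds it back, but with so few spores the spots can take a week. She may well find equal counts on mutant and normal plants, even if the mutant is resistant.

There is a twist that the calendar alone would not predict. More spores can make the leaf react sooner and more strongly, so resistance may depend on dose, although the effects of dose and time have yet to be separated. She should give both kinds of plant about 100 spores per square millimetre, wait seven days, and count stalks per square millimetre of leaf, since the colonies will run together. Her lightly dusted plants should stay in the experiment, to show whether any resistance acts earlier.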